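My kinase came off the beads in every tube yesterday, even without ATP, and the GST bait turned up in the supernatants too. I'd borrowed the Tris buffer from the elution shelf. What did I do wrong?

You most likely picked up glutathione elution buffer, which is typically 50 mM Tris at pH 8 with 10 to 20 mM reduced glutathione. Free glutathione competes the GST bait off the beads, and the kinase comes with it whether or not ATP is present. Finding bait in the supernatants is the giveaway, since real kinase release would leave it behind.

Check the label or ask whoever made the bottle. To confirm, split some beads loaded with bait between the borrowed buffer and fresh buffer, leave them for ten minutes, and run the supernatants and beads on a gel. Full-length bait released only by the borrowed buffer settles it. Ellman's reagent gives a quicker hint by turning yellow with glutathione, although DTT and mercaptoethanol do the same.

If the bottle has no glutathione, check its pH and look for other elution ingredients, such as SDS or a protease, since extreme pH or denaturants also strip GST. A band at about 26 kDa, or one matching your bait without its tag, points to cleavage, which calls for clean buffer and protease inhibitors. If intact bait appears with fresh buffer too, you may be carrying beads over or washing off excess bait, so separate the supernatant a second time and wash more thoroughly after loading. Try fresh beads if it persists.

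For the repeat, use your usual recipe, made fresh. A reasonable default is 50 mM Tris at pH 7.5, 150 mM NaCl, 5 mM MgCl2, 1 mM DTT and 0.05% Tween-20, with or without 1 mM ATP from a neutralized stock. Start with newly loaded beads, and run both bead and supernatant fractions. The bait should stay on the beads in every tube, and most of the kinase should stay there without ATP.

Yesterday's run tells you nothing about ATP dependence, but your protein stocks should be fine unless you diluted them in that buffer.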